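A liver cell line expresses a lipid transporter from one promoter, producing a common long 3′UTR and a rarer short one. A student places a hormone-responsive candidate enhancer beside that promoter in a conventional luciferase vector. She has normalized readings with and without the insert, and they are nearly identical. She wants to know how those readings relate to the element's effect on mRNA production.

Ordinarily one divides the two readings and calls the quotient enhancer activity, but that captures only part of mRNA production. A transcript must be both made and cleaved. With stability and translation constant, light is proportional to T × P, where T is transcription rate and P is the fraction processed.

Suppose the enhancer multiplies T by t. At the vector's SV40 polyadenylation site, P is already near one, so the readings without and with enhancer are A ∝ T and B ∝ tT. Their quotient contains no information about cleavage.

Now substitute about 100 base pairs spanning the transporter's proximal site for SV40, keeping the promoter. If this site has efficiency p and the enhancer multiplies it by e, then C ∝ Tp and D ∝ tTep. Hence e = (D/B)/(C/A), and net output changes by D/C = te. Report both from equimolar transfections. Output can rise even when t equals one.

Such enhancers are sparsely documented. The student should disrupt hers in the genome and measure isoform proportions and total mRNA, with and without hormone.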